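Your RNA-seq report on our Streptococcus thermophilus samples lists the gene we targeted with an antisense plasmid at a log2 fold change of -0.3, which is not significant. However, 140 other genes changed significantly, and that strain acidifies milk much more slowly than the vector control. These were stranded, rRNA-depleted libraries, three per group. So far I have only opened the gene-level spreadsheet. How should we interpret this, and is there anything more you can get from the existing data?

The knockdown may well have worked. Bacterial antisense RNA can block translation with little mRNA loss, or deplete only the stretch it binds, so a whole-gene -0.3 does not rule it out. However, off-target effects or expression burden could also slow acidification, and many of the 140 changes may simply reflect slower growth.

The existing data can help, in this order:

1. Confirm that counting used the correct strand setting. Antisense reads counted as sense would hide a knockdown.
2. View each strand's coverage in IGV. Look for abundant antisense over the cloned fragment and reduced sense coverage there or elsewhere.
3. Recount sense reads inside, across the boundary of and outside that fragment, and retest each separately. Even stranded libraries leak a little signal between strands, so abundant antisense can hide a dip inside it.
4. Examine the rest of the operon, since silencing a neighbour could explain the phenotype.
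5. Group the 140 genes by pathway. Changes tied to the target's function support specificity, whereas ribosomal and stress genes suggest a growth effect, especially if harvest pH or density differed.
6. Search downregulated genes for complementarity to the antisense, particularly around ribosome binding sites.

If the recount shows a clear drop, the gene-level total was probably masking knockdown. Purely local loss does not occur in every system, so check it by qRT-PCR, comparing a downstream pair with one that has a primer inside the fragment and a primer outside. If everything stays flat despite abundant antisense, measure the protein or its activity. Either way, reproducing the slow acidification with a second, non-overlapping antisense or CRISPRi would best tie it to your target.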